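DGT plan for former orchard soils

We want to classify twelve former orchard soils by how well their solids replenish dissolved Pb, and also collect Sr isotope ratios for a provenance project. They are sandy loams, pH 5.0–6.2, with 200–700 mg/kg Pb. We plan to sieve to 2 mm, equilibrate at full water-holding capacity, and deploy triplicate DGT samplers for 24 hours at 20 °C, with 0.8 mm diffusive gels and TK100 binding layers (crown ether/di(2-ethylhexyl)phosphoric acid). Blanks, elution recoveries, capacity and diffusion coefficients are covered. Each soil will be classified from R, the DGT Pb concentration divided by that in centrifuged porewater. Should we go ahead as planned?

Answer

R measures replenishment only if the sampler removes Pb without otherwise changing the soil, and if the porewater value represents Pb it could have collected. With loading and calibration covered, I wouldn't worry about saturation. Full water-holding capacity could turn a soil reducing and release Pb from manganese oxides, but that is unlikely to dominate in sandy loams kept open to air over a short equilibration.

The denominator is less secure. Centrifuged porewater can contain Pb on iron oxide and organic colloids that barely enter the gel. That lowers R even where the solids resupply well, and the colloidal share may vary among your soils.

My larger concern is the binding layer itself. Di(2-ethylhexyl)phosphoric acid is a cation exchanger that, in its acid form, releases protons as it takes up metals. The exchange won't be confined to trace Pb and Sr, because porewater supplies far more calcium and other major cations. Those protons can diffuse back through the gel into the thin layer of soil being sampled. Sandy loams at pH 5.0–6.2 have no carbonate reserve, and a drop of a few tenths of a unit can appreciably increase Pb solubility, with 200–700 mg/kg available to draw on. The sampler would then collect Pb it had mobilised, while your porewater came from unacidified soil. R would be inflated most where buffering is weakest, potentially reordering the soils. Calibration in stirred solution wouldn't reveal this, as there is no solid Pb to release, and R could still fall plausibly below one.

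I can't predict the size of that effect, but it is credible enough that I would hold off on all twelve. First deploy TK100 beside Chelex samplers in three soils spanning your buffering range, measuring pH at the sampler face. If TK100 acidifies the interface and gives higher Pb, classify with Chelex and keep TK100 for Sr isotopes. In either case, ultrafilter the porewater used to calculate R.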